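When does a weak response mean only that we looked too soon? Viruses that kill bacteria are often screened by following cultures until an uninfected control stops growing. Some burst their hosts only after that point, and so are listed as inactive against strains they can destroy.

Similarly, a channel blocker can need over an hour to act in thick, cool spinal cord slices, probably partly because it penetrates slowly. An exposure copied from thin, warm slices makes sensitive neurons seem resistant. Both tests give a slow subject a fast subject's deadline.

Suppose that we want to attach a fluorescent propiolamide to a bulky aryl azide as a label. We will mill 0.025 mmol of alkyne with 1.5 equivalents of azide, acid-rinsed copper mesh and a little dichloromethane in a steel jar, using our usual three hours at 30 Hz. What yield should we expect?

Here too a general schedule is being applied to a sluggish case, and an unfinished process will resemble a failed one. The crowded azide corresponds to the late virus or the thick slice, and opening the jar ends the observation. Expect a poor yield, perhaps a tenth, which could wrongly disqualify the label.

Unlike those cases, this one calls for an additive as well as patience. Although the copper is already metallic, sodium ascorbate can roughly triple the three-hour yield, possibly by releasing Cu(I) from surface oxides. Milling with it for eight hours can more than double the yield again. Few substrates have been examined, so treat these sizes as rough. Add one equivalent, about 5 mg, use mesh at eight times the alkyne's mass, and measure conversion at three, six and eight hours, continuing while it rises.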